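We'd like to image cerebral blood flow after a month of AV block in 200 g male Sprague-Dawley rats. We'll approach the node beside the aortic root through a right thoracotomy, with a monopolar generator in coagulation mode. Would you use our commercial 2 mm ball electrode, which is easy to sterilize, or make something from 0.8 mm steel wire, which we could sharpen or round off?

You're bringing heat into a cramped space bounded by blood-filled structures. An electrode burns whatever it touches, and if embedded it can also bind and tear its way out. Here the ball would probably reach the aorta, while a sharpened wire could rip the myocardium. Either could empty your imaging cohort.

Choose the wire, rounded and polished. A 2 mm tip usually causes fatal aortic hemorrhage in rats this size, and a live needle risks a deadly tear for depth that lasting block doesn't require. Let the end sit on the surface between the fat pad and aorta, with a visible gap from the vessel, and give 20 W for 5 seconds. Success is uneven between labs, so establish four-week survival and block in a small group before reserving the scanner.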